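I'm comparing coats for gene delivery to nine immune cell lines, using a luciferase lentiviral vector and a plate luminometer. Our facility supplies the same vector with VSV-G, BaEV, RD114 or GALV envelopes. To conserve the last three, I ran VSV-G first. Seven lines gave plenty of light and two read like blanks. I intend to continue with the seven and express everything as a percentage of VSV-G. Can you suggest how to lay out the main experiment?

Put the two dark lines back and give all nine every envelope. Light requires both entry and expression of the vector, and those two may lack only an efficient route for VSV-G. They could be the lines that benefit most from another coat.

Include replicate, dose-matched envelope-free wells for each line. Reproducible light above that background from any coat shows that the line can report entry. Reread negatives in a later plate, and confirm any single successful coat by antibody blocking or receptor knockdown. If nothing works, call the line unresolved until you can assay entry independently.

Skip the percentages, since fivefold poorer VSV-G entry would make the other coats look fivefold better. Plate equal cell numbers, find the linear dose range, and calculate T = (light − background)/stock volume. A reasonable score is log10(T_line/T_reference), with each stock also measured on a fixed susceptible line. Plot VSV-G as a fourth coat.

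This reasoning is carried over from limited observations with VSV cores. Only your plates can show which envelope, if any, suits those two lines.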